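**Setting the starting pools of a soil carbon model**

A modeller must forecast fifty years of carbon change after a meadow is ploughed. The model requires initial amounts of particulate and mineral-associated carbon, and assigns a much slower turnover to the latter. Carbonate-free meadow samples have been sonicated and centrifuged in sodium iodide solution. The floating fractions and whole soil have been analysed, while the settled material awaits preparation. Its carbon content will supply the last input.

Measurements of the slow pool come from a pellet steeped in concentrated sodium salt. Customary practice washes that salt away, but organic matter is released along with it, and faster centrifugation cannot retrieve what has dissolved. Losses on the order of a tenth of soil carbon would start the model with too small a slow pool. Rescaling all pools to the bulk total would then misassign some missing carbon to the fast pool, exaggerating early decline.

Instead, establish that the iodide contributes no carbon or nitrogen. Remove the free liquid and take the pellet, unrinsed, to constant mass at about 50 °C. Record its weight, salt and all, then homogenise it and keep it in a desiccator. Settle halogen trapping with the analyst.

Initial slow pool (g C/kg soil) = C in the salty powder (g/kg) × total powder mass / original dry soil mass.

Before running the model, check that the pools sum to about 90% or more of bulk carbon. Treat nitrogen inputs cautiously, because iodide separations can recover nitrogen poorly even without washing.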